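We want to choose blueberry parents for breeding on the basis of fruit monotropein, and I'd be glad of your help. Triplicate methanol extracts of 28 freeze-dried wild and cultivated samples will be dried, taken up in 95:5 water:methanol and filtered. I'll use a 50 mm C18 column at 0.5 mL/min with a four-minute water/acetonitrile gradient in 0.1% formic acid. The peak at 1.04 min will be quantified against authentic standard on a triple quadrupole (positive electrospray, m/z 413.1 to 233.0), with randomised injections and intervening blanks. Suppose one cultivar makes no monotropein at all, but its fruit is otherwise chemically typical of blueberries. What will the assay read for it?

The detector counts ions of m/z 413.1 that fragment to 233.0, consistent with sodiated monotropein losing glucose. A false reading requires another compound to satisfy both mass selections and elute at 1.04 minutes.

The abundant fruit constituents fit poorly. Sodiated hexoses and sucrose appear at m/z 203 and 365, the common acids are lighter, and anthocyanins have different masses and elute later. Assuming a 2.1 mm bore, the void time is roughly 0.2–0.3 minutes, so the peak is also usefully separated from unretained material. Residual matrix could suppress a real signal, but suppression cannot create one.

Isomeric iridoids such as deacetylasperulosidic acid or scandoside are more credible, because they could share the transition. To mislead selection, however, one would have to coelute and be abundant in a cultivar making no monotropein. Such isomers can differ in retention on C18, and nothing given suggests a large pool in typical fruit. Acylated iridoids that fragment in the source would appear at their own, later retention times.

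Carryover from a rich wild sample is also possible, but this polar compound washes out readily, and the intervening blanks would expose it.

The cultivar should therefore read as not detected, or below the quantification limit, with baseline or a negligible trace at 1.04 minutes. It will correctly rank at the bottom and should be reported as below the assay's limit. An unexpected peak would merit a second transition and a slower gradient, but none is expected.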